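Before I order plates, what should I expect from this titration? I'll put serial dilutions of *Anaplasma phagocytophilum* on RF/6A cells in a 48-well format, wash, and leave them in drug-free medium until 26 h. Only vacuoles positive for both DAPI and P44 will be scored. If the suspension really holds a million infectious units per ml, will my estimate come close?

Counting debris is the familiar hazard, but your double stain deals with that. The weakness is having one snapshot of a process that keeps moving, because later events can cancel earlier ones. In gene induction experiments, a transcript held down by a protein synthesis inhibitor may later catch up, probably through stress signalling and lost feedback, so a late sample misses the inhibition.

For you, the early event is vacuole formation, and emptying cancels it. Expect an estimate of very roughly a quarter of a million.

These vacuoles start releasing progeny at about 18 h, and the secondary vacuoles that follow don't make up the loss by 26 h. The shortfall isn't a dependable correction factor, so prevent it. Give every well 105 µM chloramphenicol at 16 h, and keep it there until fixation at 24–26 h. Each vacuole will then represent one original infectious unit.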